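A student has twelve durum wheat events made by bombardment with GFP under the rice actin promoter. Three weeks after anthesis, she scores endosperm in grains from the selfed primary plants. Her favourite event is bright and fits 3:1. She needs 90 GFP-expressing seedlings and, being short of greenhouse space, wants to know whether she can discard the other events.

Keep several events until endosperm and seedling fluorescence have been compared, grain by grain, in each.

**1. Why is her 3:1 ratio insufficient?**

It indicates one locus expressing in endosperm. The embryo can inherit that locus without expressing it, even from the actin promoter. Endosperm counts overpredict expressing seedlings by about a tenth overall, and an occasional event gives none.

**2. What should she measure?**

She should isolate embryos 20–25 days after anthesis from both bright and dark grains, track their origins, and score them after a few days of germination. If a grains are positive in both tissues and b in endosperm only, she needs about 90 × (a + b)/a viable bright grains. She then selects the seedlings that actually fluoresce.

**3. Could she simply sow 100 bright grains?**

That is only a provisional budget. The average loss rests on narrow evidence and may differ in her cultivar. It is also unevenly spread, with many events losing almost nothing. If her favourite is silent in every embryo, no amount of extra sowing will help.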